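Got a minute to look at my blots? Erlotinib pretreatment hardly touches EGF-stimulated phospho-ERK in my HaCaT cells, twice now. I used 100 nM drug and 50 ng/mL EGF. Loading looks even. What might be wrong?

Most likely 100 nM is too little against that much EGF, since a little residual EGFR activity can fully activate ERK.

1. Try 1 µM erlotinib for an hour, then 5 ng/mL EGF for 5 to 10 minutes.
2. Keep the drug in the stimulation medium, because inhibition is reversible. Serum-starve overnight to reduce drug binding and background signaling.
3. Make fresh DMSO stock if yours is old or precipitated.

To distinguish these, run 0, 0.1, 1 and 3 µM alongside unstimulated cells, and blot phospho-EGFR Y1068 too. Your existing lysates may already tell you. Reduced phospho-EGFR with persistent phospho-ERK suggests incomplete inhibition, although you should check a shorter exposure for saturation. If even 3 µM leaves phospho-EGFR unchanged, suspect the stock and try 1 µM gefitinib.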